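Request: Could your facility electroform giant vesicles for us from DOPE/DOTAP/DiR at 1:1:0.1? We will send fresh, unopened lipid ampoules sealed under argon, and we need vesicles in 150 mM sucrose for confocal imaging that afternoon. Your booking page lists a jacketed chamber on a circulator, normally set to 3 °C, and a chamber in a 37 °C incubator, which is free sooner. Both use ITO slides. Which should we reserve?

Reply: Most people would worry first about old, oxidised lipid, but your fresh, argon-sealed ampoules make that unlikely.

What catches my attention is the proportion of label. Once a reporter reaches several molecules per hundred, it helps to decide the architecture of the material. The familiar advice to stay comfortably above the melting point deals only with fluidity, and warming can also move a mixture into structures whose layers are no longer free to part.

Your DiR has that effect on DOPE/DOTAP. The labelled mixture is lamellar at 4 °C, can begin to interconnect by 20 °C, and at 37 °C is full of connections and inverted micellar structures. This is probably why it yields essentially no usable vesicles without cooling, even on plasma-treated slides in a stronger field. Taking the earlier slot would very likely cost you the lipid and your afternoon on the microscope.

Please reserve the jacketed chamber, which keeps the complete mixture in its lamellar range. We will spread about 15 µL at 1 mg/mL on nitrogen-plasma-cleaned slides, dry it under vacuum for 15 minutes, and swell for three hours at 3 ± 1 °C, measured at the chamber. That temperature is a working value and may not be the optimum. Allow us a few preliminary cold runs to raise the amplitude from our DOPC setting. You can then settle the vesicles in matched glucose and image them at room temperature.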